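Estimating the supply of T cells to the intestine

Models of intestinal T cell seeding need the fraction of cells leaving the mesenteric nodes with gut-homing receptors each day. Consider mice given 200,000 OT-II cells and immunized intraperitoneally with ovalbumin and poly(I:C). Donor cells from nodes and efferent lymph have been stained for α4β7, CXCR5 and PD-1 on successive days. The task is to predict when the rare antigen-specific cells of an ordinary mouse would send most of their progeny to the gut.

Fitting these data directly would give the first emigrants too much weight. Abundant precursors might be expected to compete for dendritic cells and express less α4β7. Instead, transfers of 50,000–200,000 cells raise the α4β7+ fraction in day 3 mesenteric nodes relative to transfers of 5,000. By day 5 the difference has gone.

After a large transfer, the α4β7+ share in lymph starts high and later falls by about half. That fall is no correction factor, because it mixes the passage of time with any effect of dose. The bias needs its own measurement.

First, transfer 5,000, 50,000 and 200,000 cells, immunize identically, and collect on days 3 and 5. The later day alone would give false reassurance.

Second, base the early comparison on nodes. At the lowest dose, day 3 blood holds only around a hundred donor cells per gram, too few to phenotype.

Third, calculate high-dose minus low-dose percentage for each marker and day. Use confidence intervals to judge whether the α4β7 difference approaches zero. CXCR5+ and CXCR5+α4β7+ frequencies should show no detectable shift.

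Fourth, before giving the model a dose-dependent exit rate, weigh terminal blood and calculate for each subset:

Relative egress = donor cells per gram of blood / donor cells in the nodes.

Expect similar ratios across doses. This argues against altered exit, although survival and tissue entry also contribute. Retain lymph sampling for CXCR5+PD-1+ cells, which blood can miss.

Finally, take model inputs from the smallest dose with adequate events. Where early lymph measurements demand a large transfer, pair them with low-dose nodes and report the predicted early wave as dose-dependent.

This behavior is established for only one receptor and regimen, and its cause is unknown. Titrate again for another receptor, antigen dose, adjuvant or route, and do not infer unchanged germinal centers from unchanged CXCR5.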